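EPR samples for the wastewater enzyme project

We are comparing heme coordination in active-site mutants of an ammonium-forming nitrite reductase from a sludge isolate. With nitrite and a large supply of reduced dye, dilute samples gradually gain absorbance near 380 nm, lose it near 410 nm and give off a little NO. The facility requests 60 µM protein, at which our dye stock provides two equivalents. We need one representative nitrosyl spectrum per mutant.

1. Dissolve DEANO at 20 mM in anaerobic dilute NaOH, at pH 11 or higher. Alkali holds back its NO release until use.
2. Rehearse the ratios below with 10 µM protein in a capped 1 mm cuvette, because the timings are not established for these mutants. Find when the heme bands stop changing after donor addition. Dye oxidation is a poor guide because it also reflects turnover.
3. Incubate 60 µM protein, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate in anaerobic 50 mM HEPES, pH 7, for 30 minutes. Freeze a portion for comparison.
4. Add DEANO to 1.8 mM, allowing for dilution. This is the decisive step. Without it, replacing lost NO uses up the dye, whereas excess NO favors rebinding and can raise occupancy two- to threefold.
5. Keep capped for 60 minutes, or until the rehearsed plateau, then freeze anaerobically. Early freezing sacrifices signal, apparently because an unfavorable reduction advances only as the proximal ligand slowly detaches.
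6. Integrate against Cu-EDTA near 100 K without saturation, aiming for one spin per active site. Compare both tubes' line shapes, since the donor may alter coordination proportions.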